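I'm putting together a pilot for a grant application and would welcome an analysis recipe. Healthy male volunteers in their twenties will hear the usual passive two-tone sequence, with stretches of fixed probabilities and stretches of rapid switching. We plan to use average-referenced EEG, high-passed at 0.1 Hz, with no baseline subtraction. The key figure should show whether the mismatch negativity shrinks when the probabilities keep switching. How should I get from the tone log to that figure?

Settle the trial labels before you see any waveforms. From the log, work out how many identical tones directly precede each tone, and retain those with two or more. Pitch changes are your deviants, and repeats are your pool of standards. Thin that pool so that each preceding run length contributes equal numbers of standards and deviants. Then plot deviant minus standard for each kind of stretch and test the difference.

Avoid the familiar requirement of five repetitions for this figure. Under your preprocessing it produces a convincing overall mismatch response but sometimes misses the reduction during switching, probably because few trials and residual drift make the comparison noisy.

Is my recipe certain to give you a significant pilot? No, it carries no guarantee for a particular sample, and I can't quote you a trial count that would be enough. What you can rely on is that, in this task, population and pipeline, it detects a difference that the stricter rule can miss. Write the two-tone minimum and the matching into your pilot protocol now.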